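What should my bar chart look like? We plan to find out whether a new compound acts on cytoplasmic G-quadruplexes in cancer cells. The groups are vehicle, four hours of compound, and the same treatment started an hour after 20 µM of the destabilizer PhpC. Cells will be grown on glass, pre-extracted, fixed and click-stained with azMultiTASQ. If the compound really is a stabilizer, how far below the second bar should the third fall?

Predicting that gap means assuming that both groups start from the same level, although one has had an extra drug. Whenever a pretreatment changes the measured quantity on its own, final heights stop telling you the sizes of the responses. A small step from a high floor can finish above a large step from a low one.

In your chart, PhpC sets the floor for the third bar, and its reputation as a destabilizer is a poor guide to where. Under this protocol it can raise counts by itself, roughly 4.5-fold in the cytoplasm and 1.5-fold in the nucleus. Nobody knows why, and the sizes rest on little evidence. But if your compound raises counts about fourfold, even complete suppression could leave the third bar level with the second, or higher. You might then discard a real stabilizer.

What you should expect from destabilization is a smaller rise over a PhpC-only baseline, so add a fourth group given 20 µM PhpC for the full five hours. Within each experiment, divide compound by vehicle, and combination by PhpC alone. The first ratio should clearly exceed one, and the second should be smaller across independent repeats. Make sure that the absolute gain in foci shrinks too, and that crowding hasn't capped the count. Plot all four bars, and report PhpC's own effect separately.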